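Dear colleague,

A marker is called specific after someone has looked in a few places, and elsewhere it may label more.

NG2 is used to count precursors of the brain's myelin-making cells. Dividing immune cells can carry it too, and because irradiation makes more of them divide, it exaggerates the precursors' apparent response.

Likewise, in retinal organoids lacking the tumor suppressor RB1, dividing cone precursors display several ganglion neuron markers. The neurons seem to multiply, and even a second marker can repeat the error. Both counts absorb cells that nobody meant to include.

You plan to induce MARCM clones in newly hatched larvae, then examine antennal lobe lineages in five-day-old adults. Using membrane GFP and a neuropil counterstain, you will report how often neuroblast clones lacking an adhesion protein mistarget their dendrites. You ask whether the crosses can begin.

Your denominator also depends on one label. Any green lineage that kept the gene would slip in as those immune cells and cone precursors do, and its correct wiring would lower your estimate of penetrance.

In larvae, central brain neuroblasts often silence intact tub-GAL80 and bequeath that state to heterozygous progeny. I suspect that the label persists into adults, so count clones in unshocked adult siblings. A second UAS reporter would merely repeat GFP's error. Before crossing, add a GAL4-independent marker distal to the FRT on the GAL80 arm, and score wiring only in clones that have lost it.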